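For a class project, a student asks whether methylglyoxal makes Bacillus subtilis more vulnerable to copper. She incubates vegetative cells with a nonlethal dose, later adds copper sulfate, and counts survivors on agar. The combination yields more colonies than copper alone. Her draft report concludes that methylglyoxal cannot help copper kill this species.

1. Why is her conclusion premature?

Timing can flip the effect. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes alongside copper but, on limited evidence, protects when supplied earlier.

2. What should she do next?

She should repeatedly compare pretreatment and simultaneous dosing at several copper concentrations, with time-matched controls. For each, log10(combination / aldehyde only) − log10(copper only / untreated) is negative for sensitization and positive for protection.

3. Will the better schedule suit other aldehydes?

She cannot assume so. Para-hydroxybenzaldehyde shows the opposite preference in *M. tuberculosis*, so each new compound or species needs both.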